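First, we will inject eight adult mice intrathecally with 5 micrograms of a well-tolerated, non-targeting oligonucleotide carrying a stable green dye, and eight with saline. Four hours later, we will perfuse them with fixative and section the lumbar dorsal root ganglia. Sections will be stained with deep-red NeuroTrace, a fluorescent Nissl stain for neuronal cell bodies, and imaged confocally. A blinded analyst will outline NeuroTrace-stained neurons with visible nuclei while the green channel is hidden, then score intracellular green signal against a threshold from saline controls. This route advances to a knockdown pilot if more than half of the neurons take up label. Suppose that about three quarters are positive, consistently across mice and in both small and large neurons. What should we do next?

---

Three quarters is comfortably above your cutoff, provided the green signal really represents oligonucleotide inside neurons. Sensory neurons contain autofluorescent lipofuscin, which could resemble vesicular uptake, but saline mice have it too, and your threshold comes from them. They also receive the same NeuroTrace, whose deep-red emission is far from the green channel, so neither source plausibly explains the excess.

Satellite glia wrap each neuron closely, and label in those cells or the surrounding space could be credited to the neuron. However, you are scoring confocal sections through the nucleus, in cell bodies roughly 15 to 50 micrometres wide, with an optical slice only a micrometre or two thick. That leaves plenty of cytoplasm well clear of the sheath. Spillover from the rim should also affect small neurons most, since they have more edge relative to their area, yet your large neurons are positive too. Outlining with green hidden prevents the analyst from favouring bright cells, and agreement across mice rules out a few unusually good injections driving the result.

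Detached dye could in principle enter cells on its own. With a stable label and only four hours of exposure, though, there is little reason to expect enough cleavage to account for such widespread signal. Intact oligonucleotide reaching these cells is also anatomically reasonable, because cerebrospinal fluid extends along the root sleeves to the lumbar ganglia.

Fluorescence cannot tell you how much oligonucleotide escapes from endosomes and reaches its RNA target, so good uptake could still yield weak knockdown. But that is the question the pilot exists to answer, and a non-targeting molecule could not settle it however much more imaging you did. Your present criterion asks only whether the route reaches most neurons.

I am confident that this result would meet that criterion, and none of these alternatives is convincing enough to justify a delay. You should advance the intrathecal route to the knockdown pilot as planned.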